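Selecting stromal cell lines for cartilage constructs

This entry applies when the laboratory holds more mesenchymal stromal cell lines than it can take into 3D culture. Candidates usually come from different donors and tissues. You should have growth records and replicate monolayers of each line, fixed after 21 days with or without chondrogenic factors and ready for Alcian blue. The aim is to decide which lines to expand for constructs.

1. **Stain at pH 1 and code the wells.** The low pH favours sulfated glycosaminoglycans, and coding keeps expectations out of the scoring.

2. **Photograph before extracting dye.** Take matched brightfield and phase contrast images at 10× and 20×. A poor cartilage former can look as blue as a good one because its cells stain internally, and extraction erases that distinction.

3. **Record the location of the blue in every field.** Enter unstained, intracellular, extracellular or mixed. Cellular stain copies the shapes of the cells and leaves the spaces clear. Matrix runs between and beyond them. Enter clumps as unresolved unless matrix shows at the edge, since piled blue cells also look dark.

4. **Pass a line only if extracellular stain reproducibly exceeds its uninduced controls.** This is the deciding step, because cartilage requires deposited matrix. Do not substitute stained area or absorbance. Both include blue cells, even after division by cell number, and control subtraction misses cellular stain caused by induction. Extraction is acceptable when staining is overwhelmingly extracellular in every line.

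5. **Rank the passing lines.** Use the fraction of induced fields with matrix minus the corresponding control fraction. The score is unvalidated, particularly for ordering lines within one source, so treat differences within replicate scatter as ties. Ignore growth rate, as poor lines may grow faster.

6. **Tabulate by tissue.** This exposes source patterns. Cord blood takes preference among tied equine neonatal lines, but origin alone never disqualifies a line that deposits matrix.

7. **Measure COL2A1 and SOX9 if cells are spare.** Use one calibrator for all lines, because a large fold induction from a tiny baseline can still mean little expression.

8. **Confirm after 28 days in 3D.** Look for safranin O staining and type II collagen protein, and check type I collagen and mineralisation. Support for the screen is qualitative and confounded with tissue source, so test it with one rejected line when space allows.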